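A pharmacologist mapping binding sites with a light-activated drug analogue would assume that excess drug blocks labelling at every real site. For weak, greasy drugs it may not, possibly because the analogue binds more tightly or both molecules fit together. Demanding protection can therefore erase a true site.

An electrophysiologist might likewise expect every valid proton current to reverse near its theoretical voltage. In very small tumour-derived immune cells, leak distorts that measurement, so the requirement would probably exclude many sound recordings. The mechanisms differ, but both rules mistake a typical property for a necessary one.

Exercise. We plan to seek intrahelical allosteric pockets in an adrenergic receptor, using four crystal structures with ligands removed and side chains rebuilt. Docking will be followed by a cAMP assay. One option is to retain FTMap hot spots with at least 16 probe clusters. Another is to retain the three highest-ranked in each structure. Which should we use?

Solution. The first option imposes an absolute standard ahead of any independent evidence, so its mistakes will fall on whichever true cases normally score low. Reaching 16 corresponds to showing protection or ideal reversal. We might retain only the orthosteric site and wrongly decide that there is nowhere else to bind.

The threshold was established in soluble proteins and does not hold for GPCR allosteric pockets, even buried ones. Potent ligands occupy sites whose main hot spots have 7 to 13 clusters, probably in part because pockets compete for limited probes.

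Choose rank, and extend it in two ways. Add FTSite's top three predictions, and sum adjacent hot spots sharing a cavity, with centres within about 5 Å, to see whether they reach the top three together. Keep pockets that pass in any structure, flag orthosteric and lipid sites, and take the remaining candidates into docking.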